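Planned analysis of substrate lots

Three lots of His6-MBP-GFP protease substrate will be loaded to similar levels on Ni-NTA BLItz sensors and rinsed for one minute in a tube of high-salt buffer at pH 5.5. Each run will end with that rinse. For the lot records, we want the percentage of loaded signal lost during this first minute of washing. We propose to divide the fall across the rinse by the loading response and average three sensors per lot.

The quantity to be reported is the loss during the first rinse itself, and no enzyme step follows. The proposed calculation measures that directly.

The first wash misleads when it is used as background for a later proteolysis step. With these substrates near pH 5.5, signal falls in the first tube and stops falling in a following drop, so carrying the early slope forward overestimates drift during the reaction. Here nothing is carried forward or attributed to cleavage. Whether the later flattening comes from the drop or from loosely bound protein running out, the amount lost in the first minute is the same.

We will read the signal just after the transfer jump and again at the end of the rinse. Percentage loss will be 100 × (starting signal − final signal)/loading response. Buffer, volume, shaking speed and timing will be identical across lots. We will keep the single tube rinse as planned and enter each lot's mean and range as its first-minute wash loss.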